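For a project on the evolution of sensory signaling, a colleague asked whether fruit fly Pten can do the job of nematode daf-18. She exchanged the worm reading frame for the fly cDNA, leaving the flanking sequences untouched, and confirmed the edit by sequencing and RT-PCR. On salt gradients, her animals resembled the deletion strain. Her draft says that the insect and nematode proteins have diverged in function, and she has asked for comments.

The claim of divergence is premature. Even human PTEN, which can substitute at single copy, looks null when correctly transcribed between the daf-18 promoter and 3′ UTR. Her checks cannot show that enough protein is made.

She should first overexpress the fly cDNA in the relevant neurons from an extrachromosomal array. Rescue there would point to her knock-in's expression design.

The most important revision is to copy the entire arrangement that works for the human gene. It runs from the native promoter through GFP::T2A, the in-frame cDNA with its stop codon, and the unc-54 3′ UTR. A loxP-flanked cassette carrying neomycin resistance and pharyngeal GFP stays in downstream. Exchanging only the UTR would be a gamble, because its contribution has not been separated from the other features.

She should then assay the new strain, wild type and a matched null on one day, looking for recovery well beyond the scatter among plates. This advice rests on one gene, and low protein remains an unproven explanation, so even a second failure would call for cautious wording.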